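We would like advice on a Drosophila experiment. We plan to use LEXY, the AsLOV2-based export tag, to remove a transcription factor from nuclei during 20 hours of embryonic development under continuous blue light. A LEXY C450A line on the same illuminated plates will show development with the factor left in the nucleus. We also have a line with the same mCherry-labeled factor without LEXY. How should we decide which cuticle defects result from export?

A cuticle phenotype records what the factor did over hours of development, so even slow, unintended export in your comparison line could leave a mark. If both LEXY lines developed the same defect, you might blame phototoxicity and discard a real result.

C450A does not guarantee protection over such a period. Bacterial AraC bearing this mutant domain is switched off in *E. coli* by 16 hours of constant blue light near 6 W/m², presumably through the domain adopting its lit conformation without the cysteine. An export tag in an embryo is a different system, so ask the question directly in your flies.

Divide age-matched C450A embryos between an exposed plate and a foil-shielded plate, and do likewise for the line without LEXY. Keep them side by side for the full 20 hours at your intended irradiance. Measure nuclear-to-cytoplasmic mCherry in separate batches at the relevant stages, and score cuticles at the end. A light-dependent change confined to C450A rules it out as an unresponsive comparison.

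For the main experiment, score lit LEXY embryos against dark-reared siblings, and judge phototoxicity from the line without LEXY.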